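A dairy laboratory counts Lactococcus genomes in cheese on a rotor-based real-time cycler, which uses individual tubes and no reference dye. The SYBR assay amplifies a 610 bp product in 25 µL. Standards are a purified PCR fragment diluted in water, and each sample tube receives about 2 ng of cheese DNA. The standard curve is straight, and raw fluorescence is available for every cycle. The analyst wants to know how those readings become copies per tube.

Begin with what one tube records. During exponential growth, fluorescence at cycle c is

F = B + k × N0 × (1 + E)^c,

where B is the baseline, k the signal per copy, N0 the starting copies and E the fractional efficiency. All tubes cross the threshold with about the same amount of product, Nt, so N0 = Nt / (1 + E)^Cq.

Reading a sample against standards assigns it their efficiency. If each group has a constant E, then

estimate / truth = [(1 + E_sample) / (1 + E_standard)]^Cq.

Small differences therefore compound. With a long product, nearly DNA-free standards can amplify worse than DNA-rich samples, inflating counts severalfold or more. The standard curve can hide this because its slope reflects only the spacing between dilutions.

Taking logarithms of the first equation reveals each tube's own efficiency: log10(F − B) rises with slope log10(1 + E). The procedure follows.

1. Supply background DNA to every tube. Put a carrier lacking primer sites, such as salmon sperm DNA, in the shared master mix at 0.05 ng/µL final. That is 1.25 µL of 1 ng/µL stock per 25 µL, blanks included.
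2. Try 0, 0.025, 0.05 and 0.1 ng/µL with high and low standards and typical extracts. Higher doses can distort baselines.
3. Export unsubtracted fluorescence, estimate B in LinRegPCR, and fit four to six exponential cycles. Percent efficiency is 100 × (10^slope − 1).
4. Keep the lowest dose that makes standards and samples agree within the range of 70–110%.
5. Recalculate copies across a tenfold range of thresholds. Matching efficiencies should give stable answers.
6. Verify negative blanks and unchanged melt peaks, test inhibition separately, and measure known genomic DNA at two concentrations if available.

The algebra holds on any cycler. The carrier's benefit rests on limited evidence, has no proven mechanism and varies by master mix, so step 2 matters.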